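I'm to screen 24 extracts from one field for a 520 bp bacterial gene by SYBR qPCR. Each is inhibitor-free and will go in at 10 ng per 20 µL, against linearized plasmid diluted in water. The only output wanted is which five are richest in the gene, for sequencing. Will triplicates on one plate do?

My calibrators will sit in a much emptier background than my unknowns, and a calibration transfers only if both respond alike. With long amplicons, wells nearly devoid of DNA can amplify poorly, which inflates the sample counts. If I were reporting copies, I'd add 0.05 ng/µL non-target DNA to the whole mix and compare individual curve efficiencies.

But I'm only ranking. The samples share one DNA load, and a faulty standard curve still assigns more copies to an earlier threshold cycle. It can't reorder them.

So I'll use the ordinary mix. Triplicates take 72 wells, leaving 24 for standards and blanks. I'll set one threshold and send the earliest five.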